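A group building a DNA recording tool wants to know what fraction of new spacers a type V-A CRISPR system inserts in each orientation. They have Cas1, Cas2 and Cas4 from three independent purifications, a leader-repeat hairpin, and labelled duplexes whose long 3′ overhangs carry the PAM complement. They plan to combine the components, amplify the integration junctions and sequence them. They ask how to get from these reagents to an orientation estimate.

The estimate is forward junctions divided by forward plus reverse junctions, counted at the same end of the repeat. Each real junction requires integration, and integration requires the long overhangs to have been shortened by Cas4. Everything therefore depends on Cas4 being active.

With separately purified type V-A proteins, Cas1 can abolish that activity, perhaps by binding Cas4 or by shielding the DNA. Combining everything can thus leave no detectable product, and amplification may then recover mostly rare side products or artefacts. It follows that Cas4 must finish before Cas1 arrives, unless the group switches to a co-expressed, co-purified complex.

1. Put about 10 nM duplex in 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 10% DMSO and 0.01% Tween 20, with the 1 mM DTT that Cas4 needs.
2. Add only Cas4, at about 5 µM, for 30 minutes at 18 °C. Nanomolar doses probably won't do. Because free Cas4 can consume the DNA, refine dose and time until a shortened species persists. The best substrates span 27–29 nucleotides with overhangs of 4–6, while overhangs below 3 prevent full-site integration.
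3. Supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and allow 30 minutes at 30 °C.
4. End the reaction with EDTA and proteinase K, and confirm half-site and full-site products on a denaturing gel.
5. Sequence the junctions, check where trimming occurred and whether the PAM was removed, and calculate the fraction.

The order effect is known only qualitatively from one system, so simultaneous and no-Cas4 reactions belong on the same gel. A pre-trimmed duplex without Cas4 tests the integrase, cleavage with and without Cas1 tests inhibition, and a Cas4 catalytic mutant tests for stray nucleases.

Products of Cas4 pretreatment remain uncharacterised. The group should assume no orientation bias in advance, and report the fraction as a property of this staged reaction, which may differ from that in cells.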